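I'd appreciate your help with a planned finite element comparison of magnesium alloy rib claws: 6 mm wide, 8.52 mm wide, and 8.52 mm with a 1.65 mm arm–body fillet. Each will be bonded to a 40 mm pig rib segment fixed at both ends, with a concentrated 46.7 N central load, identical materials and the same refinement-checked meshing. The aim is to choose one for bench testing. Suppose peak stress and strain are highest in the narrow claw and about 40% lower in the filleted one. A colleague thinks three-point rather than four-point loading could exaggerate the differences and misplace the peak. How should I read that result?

Read it as a sound reason to take the 8.52 mm filleted claw to bench testing. Your colleague is right that the loading arrangement affects the stress field, but it is very unlikely to change which design you choose.

A central load makes the bending moment peak at mid-span, whereas four-point loading spreads it evenly between the inner loading points. Switching would change the absolute stresses and could move the hottest spot along the claw. However, all three designs share the same load, span, supports, bonding and materials, so most of that effect is common to them. To reverse the ranking, central loading would have to penalise a weak feature found only in the narrow claw, or spare one found only in the filleted claw. These are variants of one shape, with their arms and junctions in essentially the same places, so there is little room for either.

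The size of the difference also makes mechanical sense. At the same thickness and carried moment, bending stress varies roughly inversely with width, so going from 6 to 8.52 mm would lower it by about 30%. That is a rough estimate, because a stiffer claw takes somewhat more load from the bone. A further reduction of about 15% from rounding the arm–body corner would bring the total to 40%, which is quite reasonable for a fillet. Both benefits apply under three-point or four-point bending, and your unfilleted 8.52 mm model shows how much each contributes.

Report the result as about 40% lower peak stress and strain under this load case, with the peak location stated for the same conditions. The exact percentage may differ in another fixture, but you do not need to rerun the comparison to make the selection. Go ahead with the filleted design and let the bench tests establish its strength and fatigue life.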